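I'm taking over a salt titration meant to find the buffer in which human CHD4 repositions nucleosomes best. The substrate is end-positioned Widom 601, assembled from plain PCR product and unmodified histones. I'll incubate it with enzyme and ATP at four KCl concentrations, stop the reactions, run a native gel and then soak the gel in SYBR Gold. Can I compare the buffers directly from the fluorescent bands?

The dye only meets my DNA after electrophoresis, when sliding is already over. Label interference arises when CHD4 has to work on 601 nucleosomes carrying an internal entry-side AF555. Labs get differing results there, so I would check such a construct against an unlabelled one. My reactions contain no dye, which makes that control unnecessary, and I have no FRET signal for binding to raise.

I'll include my usual no-ATP lane, divide the repositioned band's intensity by the total nucleosome signal in each lane, and choose the buffer with the highest fraction.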